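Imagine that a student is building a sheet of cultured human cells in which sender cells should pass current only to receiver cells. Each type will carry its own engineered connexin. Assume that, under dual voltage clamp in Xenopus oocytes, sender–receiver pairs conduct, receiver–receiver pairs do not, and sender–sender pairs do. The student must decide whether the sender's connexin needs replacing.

Question 1. Do these recordings justify replacing it?

No. The sheet is mammalian, and an engineered connexin can self-couple in oocytes while showing no detectable self-coupling in mammalian cells. That is known for only a single variant and oocyte batch, so the student should measure how this one behaves.

Question 2. What should the student measure?

The student should patch about ten pairs per condition in Cx43/Cx45 double-knockout HEK293FT cells, at the expression the sheet requires. The conditions are each variant with itself, the intended pair, Cx36 with itself and untransfected cells. Membrane localization must be confirmed, since a protein stuck inside the cell also gives a negative. All transfected pairs must be labelled and selected alike, because picking dual-labelled pairs only in the partner group exaggerates selectivity.

Question 3. How do the results settle the matter?

About a fifth of untransfected pairs couple anyway, so each group's currents are compared with theirs by one-tailed rank-sum tests with false discovery rate correction. If sender self-pairs exceed background at the required expression, the student should redesign. If only Cx36 and the intended pair do, the student should continue with the existing connexin at that level.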